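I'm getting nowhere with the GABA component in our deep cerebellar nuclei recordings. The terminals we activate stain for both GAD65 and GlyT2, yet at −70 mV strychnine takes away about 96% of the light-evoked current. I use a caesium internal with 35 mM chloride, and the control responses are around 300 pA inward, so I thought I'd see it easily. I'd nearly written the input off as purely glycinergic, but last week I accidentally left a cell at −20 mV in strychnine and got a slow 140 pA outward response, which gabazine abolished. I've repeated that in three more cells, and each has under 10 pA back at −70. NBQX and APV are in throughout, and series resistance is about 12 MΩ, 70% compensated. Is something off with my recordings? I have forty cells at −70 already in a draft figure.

The GABA response looks real, and recording at −70 mV is hiding it. Your series resistance error is only about 1 mV. However, chloride should reverse near −35 mV, so 140 pA outward at −20 predicts over 300 pA inward at −70. You see at least thirty times less, which is worth pursuing.

I'd consider three explanations, in this order:

- The GABA current reverses near −70. Even in a dialysed cell, it can reverse well below the calculated value and negative to the glycine current, leaving only glycine visible. Poor dendritic clamp or KCC2 holding local chloride below the pipette value could do this. It isn't seen in every preparation, so measure both reversals.
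- The conductance is strongly voltage dependent. GABA-A receptors can rectify outwardly at low agonist concentrations, which fits a slow spillover response, although thirtyfold would be exceptional.
- Sustained depolarisation recruits the response, perhaps through calcium entry. It should then take time to develop and fade.

To separate them, record each cell from −100 to +20 mV in shuffled 10 mV steps, in control, strychnine, and then strychnine plus gabazine. Subtract the double-blocker traces, and correct for the junction potential and series resistance. In strychnine, a clear inward current below −70 indicates a shifted reversal, whereas a curve that stays flat at negative potentials indicates voltage dependence. Also compare flashes 200 ms and a minute after stepping to −20, since growth would suggest recruitment.

Control minus strychnine gives the same cell's glycine curve. Use a fresh slice each time because strychnine washes out poorly. If both currents reverse well below −35, remake the internal, though the shift may be real. If it persists or affects only GABA, try blocking KCC2 with 10 µM VU0463271, which should reveal an inward response if chloride extrusion is responsible. If the results remain ambiguous, use a CsCl internal with QX-314 and compare somatic and dendritic GABA puffs.

Keep your forty cells, but describe the result as 96% strychnine sensitive at −70 mV, and drop "purely glycinergic". Add paired current-voltage curves from six to eight cells and compare slope conductances at a common voltage, such as −60 mV. GABA could provide appreciable shunting even where it passes almost no current.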